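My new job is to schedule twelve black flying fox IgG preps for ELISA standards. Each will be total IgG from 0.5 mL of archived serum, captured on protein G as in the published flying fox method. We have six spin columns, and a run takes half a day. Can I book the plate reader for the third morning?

The timetable holds only if the borrowed resin choice does. A preference measured on a mixture can mislead when one component is taken alone. Recombinant black flying fox IgG1, for instance, purifies on protein A although serum IgG favours G, possibly because serum contains other subclasses.

That problem requires a change from the mixture to a single member. I'm starting with serum and want its total IgG, so my material matches the evidence, and protein G is the better-supported choice.

I'll run two batches of six on the first day, regenerating between them and neutralising the eluates promptly. Buffer exchange and quantification can take the second day, and I'll book the third morning.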